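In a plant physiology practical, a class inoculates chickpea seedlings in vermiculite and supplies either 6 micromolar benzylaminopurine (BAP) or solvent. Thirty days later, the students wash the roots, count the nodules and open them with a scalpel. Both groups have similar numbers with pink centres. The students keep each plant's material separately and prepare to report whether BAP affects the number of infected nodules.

These chickpeas have had a cytokinin for a month, long enough for any pseudonodules to mature.

**1. Do similar pink counts show that BAP had no effect?**

No. Mature chickpea pseudonodules can be pink without rhizobia, so they could be masking a loss of infected nodules. Peripheral vascular bundles cannot settle it, because both structures can have them.

**2. How should the class score the material?**

They should section structures of every colour through the centre and apply 0.05% toluidine blue at pH 4.4. Infection shows as large central cells with dark purple contents. A structure is uninfected if several sections reveal only smaller cells with unstained interiors, regardless of wall staining. With a random sample from each plant, infected nodules equal that plant's total multiplied by its sampled infected fraction.

**3. Which controls make the scoring credible?**

Uninoculated BAP-treated plants supply the negative reference, inoculated solvent-treated plants supply the positive, and uninoculated solvent-treated plants detect contamination. Pink pseudonodules rest on limited, qualitative evidence, so opening the negatives at thirty days also checks whether this cultivar produces them.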